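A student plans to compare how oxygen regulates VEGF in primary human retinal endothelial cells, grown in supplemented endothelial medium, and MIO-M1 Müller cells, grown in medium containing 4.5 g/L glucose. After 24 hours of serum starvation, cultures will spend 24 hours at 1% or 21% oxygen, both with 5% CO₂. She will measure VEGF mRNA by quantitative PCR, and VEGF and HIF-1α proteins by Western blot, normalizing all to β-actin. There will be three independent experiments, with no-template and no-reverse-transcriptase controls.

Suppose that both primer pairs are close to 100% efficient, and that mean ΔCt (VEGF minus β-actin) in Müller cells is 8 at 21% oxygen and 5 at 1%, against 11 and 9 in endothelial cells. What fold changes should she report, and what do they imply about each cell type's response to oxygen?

With both primer pairs near 100% efficiency, each cycle represents a doubling, so fold change is 2^(−ΔΔCt). For Müller cells, ΔΔCt is 5 − 8 = −3, giving 8-fold. For endothelial cells, it is 9 − 11 = −2, giving 4-fold.

Could starvation followed by hypoxia mean that these changes come from dying cultures? That would require extensive damage specific to the hypoxic wells. Both oxygen groups share the starvation, and these highly glycolytic cell types generally tolerate a day at 1% oxygen. Losing some cells would also remove VEGF and β-actin transcripts together, leaving their ratio largely unchanged. Rises of this size are what HIF-driven transcription and VEGF mRNA stabilization ordinarily produce, so regulated signaling is the sensible reading.

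Each fold change compares a cell type with itself in its own medium, and the comparison between types applies to those culture conditions. She should calculate ΔΔCt for each of the three experiments and use those values for confidence intervals and for testing the difference between cell types. The blots will show whether HIF-1α and VEGF protein rise too.

She should report an 8-fold increase in VEGF mRNA in Müller cells and a 4-fold increase in endothelial cells at 1% versus 21% oxygen. Both upregulate VEGF in hypoxia, with the mean induction about twice as large in Müller cells.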